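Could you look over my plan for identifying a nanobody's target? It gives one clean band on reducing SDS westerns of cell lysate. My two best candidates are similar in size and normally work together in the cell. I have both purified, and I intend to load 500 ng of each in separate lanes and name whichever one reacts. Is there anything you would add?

Add a lane containing both, preferably assembled, with matching subunit amounts, and run your lysate alongside. Separate lanes can miss a target: chromatibody gives a denaturing western band yet binds only the H2A–H2B dimer. ELISA confirms its specificity consistently, but its blots are unquantified, and whether your proteins could behave similarly is open. If one candidate reacts alone, it needs no partner. If only the combination reacts, overlay each blotted protein with its soluble partner and compare subunits with the complex by ELISA. Name the complex only if both agree.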